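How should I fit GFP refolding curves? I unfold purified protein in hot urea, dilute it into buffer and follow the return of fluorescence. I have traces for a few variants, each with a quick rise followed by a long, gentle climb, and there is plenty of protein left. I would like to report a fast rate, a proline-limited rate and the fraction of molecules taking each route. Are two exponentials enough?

They may not be, because the gentle climb could be chromophore maturation. Mature chromophores survive unfolding, but a purified stock can apparently also hold misfolded, immature molecules that refold and then light up for the first time. These typically supply 10–20% of the recovery. Label their phase as proline-limited and, for GFP, your rate will be about eightfold too low. Leave it out of the model and it should drag the slow folding rate down.

1. Heat each variant for 10 minutes at 95 °C in 8 M urea with 1 mM DTT. Dilute 100-fold into aerated buffer at 25 °C, and correct for bleaching with an undenatured sample.

2. Repeat with 5 mM dithionite in the denaturation mixture only. This reduces the chromophore, so recovery reports reoxidation. Fit F = A[1 − exp(−kmat·t)]. Every variant needs its own value, since rates span roughly 0.01–0.1 min⁻¹.

3. Follow both reactions for about five maturation half-times, around three hours or more for GFP, reading at least every 25 seconds early on.

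4. Fit the unreduced trace to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], with k3 free. For GFP, expect about 1.5, 0.15 and 0.02 min⁻¹.

5. If k3 matches kmat within uncertainty, assign it to maturation. Your folding fractions are then A1/(A1 + A2) and A2/(A1 + A2), and k2 is the rate conventionally attributed to proline isomerization.

6. Report A3/(A1 + A2 + A3) separately, and say whether your yield includes A3.

Drop an unsupported third term. If the rates disagree, look for aggregation or trapped intermediates. If kmat lies near k2, fix k3 at kmat and treat the amplitudes cautiously. The immature population is only inferred from matching rates in related variants, so check whether removing oxygen suppresses the climb.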